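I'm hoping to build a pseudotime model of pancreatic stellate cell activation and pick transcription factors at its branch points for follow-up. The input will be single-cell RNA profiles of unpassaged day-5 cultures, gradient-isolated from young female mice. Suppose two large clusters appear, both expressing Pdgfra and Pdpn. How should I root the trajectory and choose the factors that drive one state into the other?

Most analysts would discard Epcam-positive and CD45-expressing cells, accept the remainder as stellate, and connect the clusters. Here that risks drawing a trajectory between different cell types. These cultures contain mesothelial cells, which generally survive that filter and share Pdgfra, Pdpn and Fabp4 RNA with fibroblasts. Your top "drivers" could simply be mesothelial identity genes.

Settle identity before choosing a root.

1. Plot Msln and Upk1b against Sca1 (Ly6a) and Dpt. The first pair identifies mesothelium and the second fibroblasts, resolving them into separate populations.
2. Do not accept a cluster as stellate because it is large. Mesothelium can reach roughly a third of cells, although that figure rests on limited sequencing and staining suggests less.
3. For follow-up cultures, sort retinoid-positive, F4/80-negative, SCA1-positive cells, bearing in mind that sorting may itself activate them. Count GPM6A-positive mesothelium and SCA1-positive fibroblasts against all nuclei on the day of use.

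Expect a distinct Msln/Upk1b population. Remove it, recompute the embedding, root the trajectory in the least activated fibroblasts, and choose your factors from the fibroblasts alone.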